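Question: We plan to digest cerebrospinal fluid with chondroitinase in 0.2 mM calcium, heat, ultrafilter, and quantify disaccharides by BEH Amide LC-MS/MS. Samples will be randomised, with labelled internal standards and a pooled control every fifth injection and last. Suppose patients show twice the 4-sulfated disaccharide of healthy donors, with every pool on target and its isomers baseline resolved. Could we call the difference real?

Best answer: A reaction ingredient that survives cleanup can gradually impair a reused column, so your calcium caught my eye. Such digests reportedly spoil BEH Amide separation unless EDTA is added to 2.5 mM after digestion, with calcium the probable culprit.

To inflate a result that way, though, the column must lose enough resolution for one isomer to be counted with another. In your scenario, the pools stay baseline resolved through the final injection, so that hasn't happened. Apply your usual statistical test and, if it supports the difference, report the higher concentration in patients. Nothing needs correcting or rerunning.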